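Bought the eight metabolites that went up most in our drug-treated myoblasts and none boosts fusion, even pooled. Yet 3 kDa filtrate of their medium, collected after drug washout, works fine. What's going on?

The active factor probably isn't among your eight. Fold change doesn't predict activity, and a secreted metabolite can even fall inside cells as it is exported. It could also be a small peptide or invisible to your method.

First exclude drug carryover, since cells can release drug after washout and it passes a 3 kDa filter. Measure it in the filtrate by LC-MS and test that concentration in fresh medium. If it works, wash longer before collecting. Also compare filtrate from vehicle-treated cells and replenish nutrients, since spent medium alone can favor differentiation.

If the effect survives, look for every changed metabolite, including decreases, in raw filtrate LC-MS data without an intensity threshold, since dilution can hide them. Many decreases aren't export, so prioritize those rising in the filtrate, especially if a related inactive drug leaves them unchanged.

Otherwise, follow the activity. Split the filtrate on C18, dry off the solvent, and assay flow-through and eluates separately and recombined, alongside a process blank. Check protease sensitivity, refiltering to remove the enzyme. Then compare active and neighboring inactive fractions by LC-MS, and test standards at the measured concentrations.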